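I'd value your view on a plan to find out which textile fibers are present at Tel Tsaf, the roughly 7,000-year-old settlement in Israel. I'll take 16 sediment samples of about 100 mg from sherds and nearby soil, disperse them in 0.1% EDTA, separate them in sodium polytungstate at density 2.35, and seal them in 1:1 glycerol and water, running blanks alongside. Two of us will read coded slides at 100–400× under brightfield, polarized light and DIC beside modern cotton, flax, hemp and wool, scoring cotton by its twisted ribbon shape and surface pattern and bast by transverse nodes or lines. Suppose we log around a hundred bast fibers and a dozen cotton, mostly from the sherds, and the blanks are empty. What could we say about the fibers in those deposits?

Let's start with whether weathered flax or hemp could pass for cotton. Thin bast fibers can flatten and twist, and misreading roughly one in ten would supply our whole dozen. But we have more than outline to go on. Cotton has repeated, reversing convolutions and a characteristic surface, and it generally stays bright as we rotate it between crossed polars. Bast tends to retain its nodes and goes dark at particular angles. With DIC, polarized light and references alongside, we might misread an odd fragment, but a dozen convincing mimics are unlikely. Our mild preparation shouldn't create them either.

Next we ask when the fibers arrived. Empty blanks argue against our reagents and bench, but they don't cover excavation, washing or storage. Could modern lint explain everything? We'd expect it to be rich in cotton and synthetics, whereas we have about eight bast fibers for every cotton one. That is a poor match unless the sherds met sacking or twine. The cotton alone is more vulnerable, since a dozen fibers is very little, and concentration on sherds fits handling as well as ancient use. We'd want to see whether it comes from beneath adhering crusts or from freshly lifted sherds, is degraded like the bast, and lacks accompanying synthetics.

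So we could report a bast-dominated assemblage with a small, credibly identified cotton component, associated mainly with the sherds and unlikely to have come from our processing. We'd leave the bast as bast, because nodes don't separate flax from hemp or other stem fibers, and we wouldn't turn fragment counts into proportions of cloth. The bast plausibly reflects fiber use at the settlement. Calling the cotton 7,000 years old is a further claim that needs that contextual evidence, and its shape alone wouldn't establish cultivation or trade.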